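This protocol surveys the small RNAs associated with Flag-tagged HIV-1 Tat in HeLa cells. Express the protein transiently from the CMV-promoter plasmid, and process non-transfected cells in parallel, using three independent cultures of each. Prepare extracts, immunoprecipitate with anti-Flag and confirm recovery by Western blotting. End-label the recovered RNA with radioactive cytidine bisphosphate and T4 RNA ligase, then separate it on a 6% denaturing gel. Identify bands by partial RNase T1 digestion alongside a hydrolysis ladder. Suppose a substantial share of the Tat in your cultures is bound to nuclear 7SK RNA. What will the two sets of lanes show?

The Flag-Tat lanes should show a prominent labelled band at about 330 nucleotides, corresponding to 7SK, in all three cultures. It should be absent or much fainter in the non-transfected lanes. Both sets may contain weak background bands from abundant species such as tRNA, 5S and 5.8S RNA.

Anti-Flag recovers Tat together with its bound RNA, and the Western blot should show Tat only in transfected samples. 7SK is abundant and has a 3′ hydroxyl that T4 RNA ligase can join to cytidine bisphosphate, and it resolves well above the smaller RNAs on a 6% gel. RNase T1 cuts after guanosines, so partial digestion of the excised band, read against the hydrolysis ladder, will give the G pattern of the 7SK 3′ region.

Proteins can pick up RNA after lysis, which would matter if the band were the sole evidence for binding in living cells. Here a substantial share of Tat is already bound, so any additional binding in the extract would only strengthen the same band. Record it as Tat-associated 7SK.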